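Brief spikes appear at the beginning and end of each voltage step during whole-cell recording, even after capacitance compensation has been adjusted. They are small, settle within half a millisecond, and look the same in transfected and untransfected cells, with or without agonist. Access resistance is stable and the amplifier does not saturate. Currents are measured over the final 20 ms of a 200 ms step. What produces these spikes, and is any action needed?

These are residual capacitive transients, and no action is needed. Whenever the voltage changes, a brief current charges or discharges the cell membrane and pipette wall, producing spikes of opposite sign at the start and end of the step. The compensation circuit treats these as simple, ideal capacitances, and a real cell and pipette never match that exactly, so a little remains.

Their independence from transfection and agonist fits this passive origin. They settle within half a millisecond and the measurement window begins at 180 ms, so they contribute nothing to the measured current.

If they grow or broaden during a recording, recheck access resistance and bath level, then readjust the compensation. Otherwise, keep recording with the same settings.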